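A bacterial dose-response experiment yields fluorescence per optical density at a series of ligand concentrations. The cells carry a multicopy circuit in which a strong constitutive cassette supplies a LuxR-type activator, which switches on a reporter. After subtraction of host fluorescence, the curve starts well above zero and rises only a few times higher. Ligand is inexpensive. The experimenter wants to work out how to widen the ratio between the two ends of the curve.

The usual approach adjusts reporter translation while keeping the activator abundant, but that multiplies both ends by roughly the same factor.

To see what changes their ratio, write signal as S = GA/(K + A), where G is reporter gain and K is the half-saturating activity. Approximate activity as A = R[f + e(1 − f)], with total activator R, ligand-bound fraction f and small unliganded activity e.

G cancels from fold induction, but R does not. Once eR approaches K, the promoter is substantially active without ligand. Reducing R removes this leak while preserving induced occupancy, provided R remains well above K. Induced output can actually rise, perhaps because surplus activator consumes resources. However, smaller R requires larger f, so the half-maximal dose, EC50, increases.

Accordingly, confirm by knockout that the leak needs the activator, then cut its translation about a hundredfold with BBa_B0033. Compare full curves with the original and an even weaker design. Select the best ratio with a measurable baseline, dosing at ten to twenty times EC50. Support comes from BjaR, so other activators need this comparison.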